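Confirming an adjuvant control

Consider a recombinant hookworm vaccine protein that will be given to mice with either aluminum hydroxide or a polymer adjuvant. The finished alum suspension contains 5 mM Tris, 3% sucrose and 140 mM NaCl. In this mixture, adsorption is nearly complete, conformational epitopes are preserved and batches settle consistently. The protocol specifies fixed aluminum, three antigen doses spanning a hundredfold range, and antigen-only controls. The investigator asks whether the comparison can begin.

High adsorption can conceal a weak alum benchmark when the buffer contains very little salt, as with dilute Tris and sugar alone. Here the finished suspension already contains 140 mM NaCl, which puts its ionic strength near the physiological level. Binding and epitopes were also checked in that same mixture. The concern therefore does not apply, and neither reformulation nor an additional salt screen is needed. The investigator should proceed as planned, keeping mixing and holding times constant and comparing antibody responses across doses after each immunization.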